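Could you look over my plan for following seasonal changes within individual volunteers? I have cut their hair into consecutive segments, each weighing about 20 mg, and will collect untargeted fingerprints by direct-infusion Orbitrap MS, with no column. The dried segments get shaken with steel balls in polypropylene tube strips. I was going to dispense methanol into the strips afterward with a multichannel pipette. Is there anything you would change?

Put each powdered segment into its own clean, preweighed tube before dispensing solvent. Steel abrades polypropylene of any grade, and methanol then leaches contaminants from it. During infusion these enter the source alongside your analytes and can suppress them, which subtracting a blank cannot undo.

Leave the balls and stuck residue behind, reweigh the receiving tube, and extract there. Report intensity per milligram transferred, so uneven recovery does not resemble seasonal change.

The gain is not well established, so gauge it by infusing blanks from shaken strips alongside mock-transfer blanks.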